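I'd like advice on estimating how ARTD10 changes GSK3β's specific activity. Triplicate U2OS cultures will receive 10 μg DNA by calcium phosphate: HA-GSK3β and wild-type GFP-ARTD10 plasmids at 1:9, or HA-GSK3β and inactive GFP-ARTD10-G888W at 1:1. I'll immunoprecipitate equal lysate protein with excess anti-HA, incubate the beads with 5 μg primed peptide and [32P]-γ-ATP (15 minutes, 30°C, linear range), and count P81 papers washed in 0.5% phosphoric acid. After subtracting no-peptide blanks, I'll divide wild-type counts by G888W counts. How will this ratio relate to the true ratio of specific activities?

Your blank-corrected counts measure total kinase activity on the beads, which is specific activity multiplied by the amount of kinase recovered. The ratio therefore gives relative specific activity only if both immunoprecipitates contain the same amount of HA-GSK3β.

The transfections make that unlikely. With 10 μg total DNA, the 1:9 wild-type mixture contains 1 μg of kinase plasmid, whereas the 1:1 G888W mixture contains 5 μg. Equal lysate protein does not correct this, since the tagged kinase is a tiny fraction of the total. Excess antibody captures nearly all of it and so carries the expression difference through to the assay. Neither the linear reaction time nor the no-peptide blank removes that difference.

Expression need not scale exactly with plasmid dose, and active ARTD10 may itself affect expression or cell health. However, cancelling the imbalance would require five times more kinase per microgram of plasmid in the wild-type cultures, and there is no reason to expect that. Even a remaining twofold difference would look like 50% inhibition. The ARTD10 plasmid doses also differ, at 9 versus 5 μg, so the mutant is not a matched control for effects unrelated to catalysis.

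Your ratio will most likely underestimate the true wild-type to G888W ratio severalfold, exaggerating inhibition or hiding activation. If expression is proportional to dose, it will be roughly one fifth of the true value, so no effect at all would read as about 0.2, or 80% inhibition. Simply multiplying by five would be unreliable. Use the same plasmid ratio in both arms, quantify HA-GSK3β from each immunoprecipitate by immunoblot within its linear range, keeping the band distinct from antibody heavy chain, and divide each corrected count by that amount before taking the ratio.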